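A rule that every true case is supposed to satisfy will lose the true cases that don't. I've been reading about two examples. In maize, insisting that all fertile descendants carry one fertility-restoring mutation can reject the right gene, because an occasional plant owes its fertility to a new mutation elsewhere.

In drug-site mapping, researchers often insist that excess drug prevent an analogue from labelling the site. Real sites of weak, oily drugs can fail, possibly because the analogue holds on harder. Such sites are better called unresolved.

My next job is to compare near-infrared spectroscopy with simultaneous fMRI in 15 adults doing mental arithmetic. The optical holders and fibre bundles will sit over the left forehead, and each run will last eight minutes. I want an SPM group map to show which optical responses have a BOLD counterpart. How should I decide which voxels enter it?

Any entry rule carries an assumption about what real tissue looks like, and will fail wherever tissue is atypical. SPM's default requires more than 80% of global mean intensity in everyone. One dim forehead would act like the exceptional maize plant, and cortex that I should call unresolved would seem to contradict a valid optical response.

With EEG, the equipment, probably its cables, can darken cortex until the mask excludes it from testing. Optical fibres differ from wires, so I can only suspect an effect here. I'll inspect each mean image and calculate mask coverage beneath the holders. If both are intact, the default stands. If cortex with signal is missing, I'll lower the threshold, add an explicit brain mask, refit and confirm coverage before judging agreement.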